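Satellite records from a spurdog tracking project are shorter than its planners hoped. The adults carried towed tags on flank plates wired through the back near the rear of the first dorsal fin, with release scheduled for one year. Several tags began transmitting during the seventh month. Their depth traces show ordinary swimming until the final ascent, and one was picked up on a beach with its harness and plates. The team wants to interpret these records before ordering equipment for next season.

Records like these arise when wires slowly work through thin back muscle, presumably under drag, until the entire mount floats free.

**1. Which observation is most telling?**

The beached tag still carried its plates, which points to tissue pull-through. A normal release leaves them on the shark. Buying different electronics would therefore leave the cause untouched.

**2. What should change next season?**

Move the plates forward until their front holes lie over the base of the first dorsal spine. Send the front hollow needle across through the firm cartilage where the spine begins, missing the hard spine and the backbone. Run the rear needle parallel through muscle, one hole spacing back, then thread the wires and fasten the plates. There is no established depth, so check the route in a similarly sized carcass beforehand.

**3. Would six months of retention confirm the repair?**

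No, because muscle alone commonly holds that long. Support for the cartilage anchor is still modest, so judge it over the full year, assigning a cause to each early ending and examining the wires on recaptured fish.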